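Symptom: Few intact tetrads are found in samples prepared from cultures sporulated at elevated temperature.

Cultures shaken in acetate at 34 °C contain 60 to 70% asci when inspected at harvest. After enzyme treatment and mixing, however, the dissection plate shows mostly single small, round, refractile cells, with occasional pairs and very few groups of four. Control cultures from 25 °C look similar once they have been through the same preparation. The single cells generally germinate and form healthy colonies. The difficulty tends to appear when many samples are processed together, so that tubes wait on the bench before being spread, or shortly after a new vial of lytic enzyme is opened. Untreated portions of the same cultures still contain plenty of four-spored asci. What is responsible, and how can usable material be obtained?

The asci are being overdigested and then broken apart by mixing. The single cells are released spores, and the 25 °C controls clear temperature of blame. Digestion continues while tubes wait, and fresh enzyme is often more active.

Prepare the untreated cultures again, a few tubes at a time. Start with 50 µL of 0.25 to 0.5 mg/mL Zymolyase 20T in 1 M sorbitol at 30 °C, inspecting every two minutes until the ascus wall loosens but the four spores stay together. Gently add 200 µL of cold sorbitol, put on ice and spread promptly, without vortexing.

If tetrads fall apart in the tube, dilute the enzyme fivefold. If they separate only on plating, let a drop run across the tilted plate. Titrate each new vial and freeze single-use aliquots.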